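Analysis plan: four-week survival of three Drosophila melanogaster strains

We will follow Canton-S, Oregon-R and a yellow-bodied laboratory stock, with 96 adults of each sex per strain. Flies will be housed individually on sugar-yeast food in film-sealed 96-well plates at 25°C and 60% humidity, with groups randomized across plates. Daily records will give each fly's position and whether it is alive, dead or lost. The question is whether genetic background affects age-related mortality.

All groups will move to new plates every 2–3 days, about eleven transfers in total. Weekly replacement lets condensed droplets accumulate, and the deaths these appear to cause vary by strain and could be mistaken for ageing. Larger wells are no substitute and may reduce late survival. Wells will receive 170 µL of food, cooled and surface-dried before sealing. Transfers will use an aspirator without anesthesia, and fans will keep temperatures even.

Before comparing strains, we will calculate the following for each strain and each day since transfer:

Daily mortality = deaths that day ÷ flies alive at that day's start.

Mortality that repeatedly climbs with plate age and drops after replacement will flag a housing problem, particularly alongside visible droplets or stuck bodies. We will then compare survival within each sex by log-rank tests stratified by plate, censoring losses and final survivors. Flagged differences will not be attributed to ageing.

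Support for this schedule is limited to males of a few strains, and it may not restore full lifespan. Parallel vials will provide a reference.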